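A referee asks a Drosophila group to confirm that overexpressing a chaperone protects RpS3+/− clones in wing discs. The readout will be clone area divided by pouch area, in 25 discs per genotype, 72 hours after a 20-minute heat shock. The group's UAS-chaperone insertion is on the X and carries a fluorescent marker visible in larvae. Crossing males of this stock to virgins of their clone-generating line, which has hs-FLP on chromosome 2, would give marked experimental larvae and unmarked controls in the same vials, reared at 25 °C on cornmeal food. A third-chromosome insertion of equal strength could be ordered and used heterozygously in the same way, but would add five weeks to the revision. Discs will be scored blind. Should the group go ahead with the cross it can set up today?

Sharing vials is attractive, because both groups get the same food, crowding and heat shock. With hs-FLP on chromosome 2, its dose should also match, and blind scoring takes care of observer bias. But follow the father's X into the larvae. Every daughter receives it, with the chaperone and marker, while every son receives his Y. Your experimental larvae would all be female and your controls all male.

Does that matter once you divide by pouch area? The ratio corrects for females having larger discs, but it cannot correct for how a clone fares against its neighbours. An RpS3+/− cell spends those 72 hours growing slowly among fitter cells and at risk of being killed. In a female, it does so with different growth signalling, developmental timing and X-chromosome regulation. I can't say how much that would alter clone survival, or in which direction, but it could mimic or hide protection. Neither 25 discs nor blinding would separate the two effects.

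The third-chromosome insertion would segregate independently of sex and solve this. Still, the X insertion itself is perfectly usable if you have female controls, and you can get those by crossing the same virgin stock to males lacking the insertion. You lose the shared vial, but density and heat shock are much easier to match than five weeks are to spare.

I am certain of the confounding, and fairly confident that the quicker remedy will satisfy the referee. Set up the cross today, but add a parallel control cross using males from the closest available background without the transgene, and compare daughters with daughters only. Rear both at matched density from timed collections and heat shock them together.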